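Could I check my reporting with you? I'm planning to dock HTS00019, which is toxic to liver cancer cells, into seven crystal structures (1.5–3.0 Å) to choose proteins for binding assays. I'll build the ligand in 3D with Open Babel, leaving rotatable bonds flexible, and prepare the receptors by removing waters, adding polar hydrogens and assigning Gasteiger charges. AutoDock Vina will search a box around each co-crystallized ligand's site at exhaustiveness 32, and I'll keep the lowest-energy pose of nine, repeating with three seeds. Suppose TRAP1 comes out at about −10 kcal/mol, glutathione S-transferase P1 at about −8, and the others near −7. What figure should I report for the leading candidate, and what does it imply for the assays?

One concern is pose accuracy. TRAP1's ATP pocket uses bridging waters, so removing them could misplace the ligand, and agreement between seeds would show only that the search converged. Redocking each crystal ligand to within about 2 Å is a useful check. However, an imperfect pose matters more for claims about particular contacts than for choosing which protein to assay first.

The other concern is comparing scores across pockets. Vina's errors are roughly 2 kcal/mol, and enclosed sites tend to score well for many ligands. That could erase TRAP1's lead over GSTP1, though less readily its 3 kcal/mol lead over the rest. The ranking is therefore uncertain, but nothing here favours a different first choice, and the assays will supply the test.

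The figure to report is a Vina docking score of about −10 kcal/mol for TRAP1, with the structure identifier and the range across the three seeds. It should not be converted into a dissociation constant. TRAP1 goes into binding assays first, ideally including competition with a known ATP-site ligand, and GSTP1 goes second. The other five remain lower priorities without being excluded, and any link to the cell toxicity needs separate evidence.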